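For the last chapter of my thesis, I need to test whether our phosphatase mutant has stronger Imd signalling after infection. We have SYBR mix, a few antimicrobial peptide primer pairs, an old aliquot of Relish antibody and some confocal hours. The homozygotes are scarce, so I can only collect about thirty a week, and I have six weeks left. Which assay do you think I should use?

Use RT-qPCR for antimicrobial peptides. It's quantitative, needs few flies and uses what you already have. Measure Attacin D (AttD) alongside Diptericin, ordering primers now if needed, and normalise to rp49. Six hours into a strong infection, Diptericin can look normal in an overactive mutant, possibly because it's already maximal, while AttD can still rise.

Each week, split your thirty homozygotes into six pools of five: two uninfected, two at 6 hours and two at 24 hours after pricking with Ecc15 at about OD600 100. That distinguishes raised basal activity, a higher peak and slow shutoff. Use three- to five-day-old flies, keep the sexes separate and balanced across conditions, and treat background-matched controls alongside. Three weeks gives six pools per condition, leaving time for a repeat and writing.

This week, test your primers and extraction on control flies. AttD's advantage varies between labs and may not hold for Ecc15, so if possible include a derepressed pirk mutant and make whichever transcript reveals it your main readout. Use glycogen as a carrier so you don't lose small pellets, and treat with DNase. Analyse ΔCt values for a genotype by time interaction, with week as a block. If both genotypes peak equally for both transcripts, try a tenfold lower dose, since saturation can hide a difference.

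Should you see an effect, spend spare flies on plating bacterial loads, because more bacteria would also raise these transcripts, or on the allele over a deficiency to tie it to your gene. A Relish cleavage blot or nuclear staining would help place the phosphatase in the pathway, but attempt those only if the old antibody first works on infected controls.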